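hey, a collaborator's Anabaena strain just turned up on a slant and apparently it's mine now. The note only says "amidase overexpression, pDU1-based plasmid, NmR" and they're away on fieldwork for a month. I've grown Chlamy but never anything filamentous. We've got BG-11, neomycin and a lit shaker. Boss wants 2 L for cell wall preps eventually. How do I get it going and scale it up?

Put generous loopfuls into 20 mL BG-11 with 2, 6 and 12.5 µg/mL neomycin, at 28 to 30 °C and 100 rpm in dim light (about 20 µmol photons/m²/s). Keep the slant, and start a drug-free backup.

Once they green, usually in one to two weeks, double the light. Dilute about fivefold every week or so, through 100 and 500 mL to four 2 L flasks holding 500 mL each. For those, use the highest dose that survives repeated transfers without lysis (bluish medium), since stronger selection may raise plasmid copies and amidase to lethal levels. Clumps are normal, so disperse them gently with a wide-bore pipette. Freeze some early, concentrated in 8% DMSO at −80 °C.

Check the filaments at each transfer, since excess amidase can weaken walls. If they fragment badly, lower the neomycin, slow the shaker and try copper-free BG-11, in case the promoter is the copper-inducible petE. Before harvesting, check plasmid retention by PCR and confirm any induction step with your collaborator.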